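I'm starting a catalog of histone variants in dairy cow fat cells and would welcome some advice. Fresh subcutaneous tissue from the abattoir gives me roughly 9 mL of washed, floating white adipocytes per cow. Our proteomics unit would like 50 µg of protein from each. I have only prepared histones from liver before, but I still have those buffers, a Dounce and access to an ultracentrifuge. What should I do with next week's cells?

Leave the liver buffers on the shelf and break the adipocytes directly in acid. Liver protocols purify nuclei to shed abundant cytoplasm. Your cells have hardly any, and bypassing that stage may give you two to three times more protein, which could decide whether you reach 50 µg.

Remove the wash liquid, add 0.33 M sulfuric acid (try 9 mL) and make five passes with the pestle without delay. Lift off the oil after a 10-minute spin at 250 × g. Save both remaining layers, stir them back together and rotate in a new tube for 2 hours at 4°C. Ultracentrifuge at that temperature for 60 minutes at 100,000 × g, then treat the supernatant with trichloroacetic acid at 25% to collect the protein.

Histones should predominate, but add chromatography for a thorough variant catalog. I am extrapolating from sparse human evidence, so test your first cow by probing for H3 and H2B before and after extraction, loading the same fraction of the sample each time.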